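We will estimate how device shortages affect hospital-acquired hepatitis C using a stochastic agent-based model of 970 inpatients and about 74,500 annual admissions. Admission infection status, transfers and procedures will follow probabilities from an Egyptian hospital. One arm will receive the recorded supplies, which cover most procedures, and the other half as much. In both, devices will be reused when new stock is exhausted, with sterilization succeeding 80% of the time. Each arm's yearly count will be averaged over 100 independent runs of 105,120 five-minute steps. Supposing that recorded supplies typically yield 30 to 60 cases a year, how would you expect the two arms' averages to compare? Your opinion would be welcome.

Let's start with what drives infection. We need a device to be used on an infected patient, escape sterilization and then reach someone susceptible. Admission prevalence and the 20% failure rate are shared, so the arms differ mainly in how often devices are reused. If recorded stock covers 90% of procedures, halving it takes reuse from 10% to 55%, a 5.5-fold rise. If it covers 80%, we go from 20% to 60%, a threefold rise.

Now suppose our runs converged nicely but the comparison misled us. Working backwards, we would look at the step that turns stock into reuse, because averaging cannot reveal a mistaken assumption there. Overall coverage could hide a few scarce devices causing all the baseline cases, while everything else is so plentiful that halving changes little. To erase the difference, though, nearly every risky device would have to be either stocked at twice its demand or almost always reused already. Uneven stocks could well shrink our ratio, but such a complete split is unlikely, and tallying reuse by device type would expose it.

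Could we instead run out of susceptible patients? With 970 beds and 74,500 admissions, stays average just under five days, and even several hundred cases would involve under 1% of admissions. Saturation is therefore negligible across the hospital, and that turnover also limits onward chains of infection.

So we should expect the half-supply arm to average clearly more cases, probably several times as many. As a rough illustration, 80 to 90% coverage with similar risk per reuse would turn 30 to 60 cases into about 100 to 300 a year, a gap far beyond the simulation noise in a 100-run mean. The exact multiple depends on which devices run short and how risky their procedures are.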